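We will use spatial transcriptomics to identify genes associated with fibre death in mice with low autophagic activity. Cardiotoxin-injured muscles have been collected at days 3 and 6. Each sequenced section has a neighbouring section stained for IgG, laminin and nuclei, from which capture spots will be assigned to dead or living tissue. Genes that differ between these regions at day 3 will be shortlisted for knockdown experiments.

Assigning spots by IgG alone could fill the shortlist with genes from surviving fibres, since such muscle can show uptake and dystrophin internalisation across most of a section yet apparently recover. We will therefore annotate positive fibres with normal dimensions and outline, peripheral nuclei and no neighbouring infiltrate as leaky, and analyse them separately. Necrotic labels will require both IgG and infiltration. As evidence for recovery is sparse, we will check equivalent day 6 regions before shortlisting: full-sized fibres with peripheral nuclei will support survival, whereas small, centrally nucleated fibres will prompt relabelling.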